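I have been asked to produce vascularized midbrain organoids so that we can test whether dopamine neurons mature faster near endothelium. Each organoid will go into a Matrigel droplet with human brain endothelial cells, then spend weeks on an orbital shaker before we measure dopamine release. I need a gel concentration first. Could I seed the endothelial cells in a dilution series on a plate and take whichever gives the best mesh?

That plate could make me discard a usable gel. Endothelial cells alone barely connect in 80% Geltrex, yet cerebral organoids embedded with them at 80% develop surface networks. At 60%, branching is generally greater, but droplets break easily during collection and shaking, and I need mine to last. In Geltrex I would start at 80%. Midbrain tissue in Matrigel might behave differently, so I will shake organoids in both concentrations, count breakages and stain for CD31. I will go softer for the dopamine work only if those droplets survive and give better networks.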